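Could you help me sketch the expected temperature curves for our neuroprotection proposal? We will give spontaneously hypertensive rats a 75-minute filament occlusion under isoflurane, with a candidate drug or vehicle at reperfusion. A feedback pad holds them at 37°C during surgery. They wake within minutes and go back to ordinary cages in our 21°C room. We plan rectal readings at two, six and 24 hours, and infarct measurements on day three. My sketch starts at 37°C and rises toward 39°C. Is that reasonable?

Your rats go straight from a heated pad into a 21°C room, and nobody measures them for two hours. That gap probably hides a fall of 2–3°C. Isoflurane opens skin vessels and reduces heat production, and prompt waking does not mean that temperature control has returned.

Redraw both curves, including vehicle, with a trough near 34.5°C about 45 minutes after waking and a gradual return toward 37°C over a few hours. That recovery time is approximate. Make the group mean slightly shallower, since individual troughs will not coincide.

Remove the rise to 39°C. This strain generally stays around 37–38°C in the hours after filament occlusion, even with warming. Fever can develop if ischemia reaches the hypothalamus, which depends on your filament and occlusion time, so include it only if your own animals show it. The dip estimate comes from limited evidence in rats without stroke, which makes a pilot essential.

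1. Implant loggers in sham and stroke rats, set them to read about every five minutes, and test your recovery arrangements.
2. Record the air temperature next to the cages, since a warmer or cooler spot will change the curve.
3. Put each cage half over a 37°C mat for about six hours, letting the rat choose where to lie.
4. Find each rat's minimum, time to minimum, and time below a threshold chosen beforehand, such as 36°C. Compare drug with vehicle, and inspect the absolute values as well.
5. Continue logging through 24 hours. An occasional rat drops below 35°C after the mat is removed, so extend warming if necessary.

Equal cooling in both arms would not settle the matter. Cooling protects the brain and might amplify your drug's effect, although that is an unproven explanation for conflicting drug results. Claim a benefit only after confirming it in animals whose records show normothermia.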